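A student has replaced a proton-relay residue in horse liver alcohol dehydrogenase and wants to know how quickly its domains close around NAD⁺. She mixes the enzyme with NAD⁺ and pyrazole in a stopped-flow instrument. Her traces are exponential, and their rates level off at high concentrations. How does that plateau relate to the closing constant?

Follow tryptophan fluorescence with several chemically different trapping ligands, including trifluoroethanol and caprate, and fit closing and reopening to the fastest one's traces. To see why, write the pathway with cofactor A, closed enzyme F and trap L:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

With A saturating and reversals neglected, the mean transit time is 1/k_close + 1/(k_on[L]) + 1/k_H. Infinite L removes only the middle term. Relay damage can lengthen the final, deprotonation term until it sets the plateau. Provided closure precedes trap binding, its constants must be identical for every trap, so disagreeing plateaus cannot all represent closure.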